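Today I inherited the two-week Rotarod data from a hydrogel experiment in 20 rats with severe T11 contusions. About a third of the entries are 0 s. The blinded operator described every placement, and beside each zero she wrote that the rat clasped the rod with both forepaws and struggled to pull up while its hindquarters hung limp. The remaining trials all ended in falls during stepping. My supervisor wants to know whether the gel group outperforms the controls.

With this many zeros, I want to know how they arose. They mislead when injured rats decline the task, by jumping or not bothering to grip, and get scored as though they were incapable. That mixes willingness into a measure of ability and blurs group differences.

Here the operator's descriptions settle it. Every zero came from a rat that held on and fought to stay up without hindlimb support, and every other trial was a real run. These zeros are measurements of severe impairment, so the standard scoring is right. Taking them out would make recovery look better than it is.

I will average all trials for each rat, zeros included, giving me 20 values. Since several will probably tie at zero, I will compare the mean latencies with a permutation test, shuffling treatment labels among rats. I will plot every animal and give the difference with a bootstrap confidence interval. The write-up will say that 0 s denotes an attempt in which the rat could not support itself, and that no trials were excluded.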